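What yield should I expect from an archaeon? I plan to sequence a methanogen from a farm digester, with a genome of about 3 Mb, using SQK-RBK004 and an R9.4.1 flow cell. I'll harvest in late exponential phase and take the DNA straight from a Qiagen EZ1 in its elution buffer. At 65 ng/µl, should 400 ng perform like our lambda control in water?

Best answer: It may well do worse. Your control and your sample reach the enzyme in different liquids, and a clean standard cannot reveal interference from something it doesn't contain. Enzymes that digest a purified algal sugar polymer, for instance, can fail completely on concentrated culture medium containing it, possibly because neighbouring polymers block them.

You would be giving the barcoding transposase about 6.2 µl of EZ1 buffer that lambda never brings. A poor yield could easily persuade you that archaeal DNA is the trouble.

The reported ceiling for that eluate is 2 µl per rapid reaction, above which library preparation is inhibited. Sodium azide is suspected, but the evidence is too thin to predict your loss. Let the 400 ng target go, and mix 2 µl with 5.5 µl of water. Your 130 ng is about what can close a bacterial chromosome. That is untested for your organism, so include a 6.2 µl reaction under a separate barcode, and see whether the smaller input gives more reads and reaches 50×.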